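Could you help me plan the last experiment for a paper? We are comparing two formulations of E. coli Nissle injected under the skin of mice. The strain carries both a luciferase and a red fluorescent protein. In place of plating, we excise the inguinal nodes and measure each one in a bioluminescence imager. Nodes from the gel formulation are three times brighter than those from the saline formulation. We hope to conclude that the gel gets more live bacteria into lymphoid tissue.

The imager sums light from the interior, capsule and attached lymphatics, much as a homogenate pools their bacteria. Your gel could brighten a node simply by leaving more cells at its surface, so the last experiment must resolve position.

1. For each formulation, assign animals to culture or histology at the same time point. Culture will confirm viability and indicate how much tissue to section.

2. Fix the histology nodes with neighboring tissue intact, cryosection at several depths, and apply B220, CD3 and DAPI stains in channels separate from the red reporter.

3. Acquire a mosaic of every whole section at roughly 40×. This step matters most, because selected interior fields hide what has collected at the rim.

4. Classify each intact bacterium as lying in adjacent tissue, the capsule or subcapsular sinus, a B-cell zone or a T-cell zone. Include a nonfluorescent bacterial control.

5. Compare formulations using each animal's counts and fraction in the lymphocyte zones, with equal sampling.

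Your conclusion is supported for that time point if cultures are positive and the gel raises counts in those zones. An increase confined to the rim shows only greater accumulation around the node.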